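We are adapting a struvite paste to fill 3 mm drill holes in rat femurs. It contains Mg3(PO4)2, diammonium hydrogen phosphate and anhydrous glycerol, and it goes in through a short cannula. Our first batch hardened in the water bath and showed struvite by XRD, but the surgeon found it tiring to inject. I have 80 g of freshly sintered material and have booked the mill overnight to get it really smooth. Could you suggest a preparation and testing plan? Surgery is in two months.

Please don't put all 80 g through that overnight run. An all-fine paste can be harder to inject, reacts no further, and may yield almost no struvite. Your paste depends on water moving inward, which fines appear to impede. That favours dittmarite, with one crystal water, over struvite, with six. I would not trust a 3 mm plug to be small enough to avoid it.

1. Make a coarse stock. Crush the material, collect what passes 355 µm, and mill it dry for about an hour. Look for a median around 13 µm on laser diffraction, dispersing in isopropanol.
2. Take about 20 g of that, wet-mill it in ethanol to 3–4 µm, and dry it thoroughly.
3. Prepare a coarse-only paste and a 3:1 coarse-to-fine paste, perhaps with one in between. Give each 20% salt by powder mass and 2.95 g of powder per mL of glycerol. Expect the blend to flow much more easily, probably because it packs better, and to hold together better in water.
4. Measure the force plateau through the real cannula, as even stiff pastes may come out completely. Take the leanest addition of fines your surgeon accepts, because you pay for it in struvite.
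5. Immerse defect-sized plugs at 37 °C for three and seven days. Obtain Rietveld fractions for struvite, dittmarite, newberyite and Mg3(PO4)2. Don't expect extra soaking to clear the dittmarite.
6. Convert those fractions to moles using the molar masses. Add the three products to get P, call the remaining powder R, and compare P/(P + 3R). This stops bound water from passing for extra reaction.
7. Repeat the force and phase measurements on syringes stored as long as yours will be. A few weeks can undo the easier injection, though keeping everything dry may help.

This advice comes from limited experience with one formulation, so let your plugs decide. Whether more struvite benefits the animal remains unproven.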